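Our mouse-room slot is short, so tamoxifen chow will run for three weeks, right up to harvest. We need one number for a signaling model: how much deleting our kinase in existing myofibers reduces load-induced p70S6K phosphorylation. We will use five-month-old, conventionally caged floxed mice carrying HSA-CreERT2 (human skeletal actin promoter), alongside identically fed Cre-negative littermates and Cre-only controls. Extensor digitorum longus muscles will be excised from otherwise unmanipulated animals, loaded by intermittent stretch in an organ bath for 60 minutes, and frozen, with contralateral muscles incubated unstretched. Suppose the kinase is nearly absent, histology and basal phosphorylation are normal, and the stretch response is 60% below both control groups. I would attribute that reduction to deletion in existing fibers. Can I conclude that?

Tamoxifen will still be present at harvest, and the chow can reduce food intake and body weight, either of which could affect signaling to p70S6K. But both control groups eat the same diet up to the same day, so tamoxifen exposure alone cannot explain a deficit against them. The Cre-only mice cover activated Cre and the transgene, and the Cre-negative littermates cover the floxed allele. A washout isn't needed for that comparison.

Next I wonder whether continuous dosing blurs the meaning of "existing fibers." The skeletal actin promoter acts in differentiated muscle, so fibers formed during dosing could also recombine. That would matter with injury or prolonged overload. Here, though, the mice are five months old and otherwise unmanipulated, histology is normal, and loading begins only after excision. An hour in a bath is far too short to build new fibers. The same facts make a substantial supply of unrecombined nuclei from satellite cells implausible, and the near absence of the kinase shows that three weeks was enough.

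Could the knockout muscles simply be unhealthy, or respond differently to the bath? Induction in adulthood leaves little time for remodeling, and normal histology argues against the atrophy, damage or fibrosis that would substantially alter loading or oxygen diffusion. Each unstretched contralateral muscle also accounts for excision and incubation within the same animal.

I also need the readout to be comparable across groups. A raised baseline could shrink the fold response without lowering stretched phosphorylation, but basal phosphorylation is normal. Non-muscle cells contribute some signal to the lysate, but they are not targeted by this driver, and there is no histological sign that their share has changed. The kinase might act indirectly, but the claim concerns the effect of deleting it, which doesn't require direct action on p70S6K.

None of these alternatives accounts for the result. Given those findings, I would conclude that deletion in existing fibers reduces stretch-induced p70S6K phosphorylation by about 60% in this 60-minute ex vivo preparation, and I would run the experiment as planned.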